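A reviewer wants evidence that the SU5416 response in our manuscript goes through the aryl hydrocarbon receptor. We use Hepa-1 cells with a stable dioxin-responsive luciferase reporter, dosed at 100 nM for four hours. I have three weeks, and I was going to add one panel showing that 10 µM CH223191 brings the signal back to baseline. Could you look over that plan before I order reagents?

Request receptor-deficient Hepa-1 cells and a receptor-restored counterpart today, and make their comparison your panel. SU5416 induction should be lost in the first and recovered in the second. Your proposed combination will probably remain near SU5416 alone, since this receptor-dependent agonist is poorly blocked by CH223191 even at a hundredfold excess. That could wrongly persuade the reviewer that the receptor is uninvolved. The resistance is not a consistent finding across labs, so check it by titrating the antagonist against both SU5416 and 1 nM TCDD, your control for successful inhibition.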